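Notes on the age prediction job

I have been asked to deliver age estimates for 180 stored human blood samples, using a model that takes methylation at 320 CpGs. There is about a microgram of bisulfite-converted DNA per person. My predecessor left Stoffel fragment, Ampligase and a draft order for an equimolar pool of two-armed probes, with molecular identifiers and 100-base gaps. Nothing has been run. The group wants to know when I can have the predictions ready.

The model needs its inputs, so I first have to learn how many sites I can capture. An unbalanced pool may give usable depth at only about half. I should say that today. If all 320 are mandatory, multiplex amplicon sequencing may suit us better.

If we continue, my main decision is dNTP concentration. My instinct is to stay above Km, but good circles compete with empty and chimeric ones, and more nucleotide can mean fewer inserts. I will start at 5–50 nM. Demand is at most genome copies × targets × gap length, so 30,000 × 320 × 100 nucleotides, or 1.6 fmol. Even 5 nM gives me 125 fmol in 25 µL.

Before ordering, I will check for arms near 28 nucleotides with low GC and few CpGs. CpG-dense targets capture badly, and replacing them would mean refitting the model.

Each reaction gets 100 ng of DNA and 25 pM of each probe. I will denature, then hybridize for an hour at 54 °C and another at 50 °C. Preheated mix brings it to 25 µL with 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine. The fill takes 16 hours at 50 °C. Shortening or heating it would probably cost inserts.

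Support for this is slim and other groups' experience varies, so I will first test the whole pool on spare DNA at 5, 50 and 500 nM, at both 50 and 53 °C. Concentration readings cannot distinguish empty circles, so I must sequence. I will sort reads into inserts, empties (under five bases between arms) and unrelated sequence, and look for arms from different probes. From the insert-rich conditions, I will keep the one with the most sites at 20 reads.

Then I will collapse by identifier and check methylation against an array. I can promise a date once I know whether the surviving sites support a validated model.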